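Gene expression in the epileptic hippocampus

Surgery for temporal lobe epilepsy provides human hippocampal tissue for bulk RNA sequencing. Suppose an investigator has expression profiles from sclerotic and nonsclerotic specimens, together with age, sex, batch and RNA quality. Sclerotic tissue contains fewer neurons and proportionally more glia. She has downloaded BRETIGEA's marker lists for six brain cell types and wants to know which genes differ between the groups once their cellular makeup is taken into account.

A hasty analysis would claim to have controlled for six cell types when one score might be mostly noise. An estimator returns numbers even if its markers share almost no signal. In aged human cortex, BRETIGEA's oligodendrocyte progenitor cell (OPC) markers correlate with one another at only about 0.1, against roughly 0.4–0.8 for other types, and the OPC score depends on which genes are chosen. The cortical default is therefore to adjust for neurons, astrocytes, microglia, oligodendrocytes and endothelial cells only.

That default is not established for hippocampus, so the investigator should test all six types. She first takes each type's top 100 markers and finds their median pairwise Pearson correlation across specimens. About 0.4 or above is encouraging and about 0.1 is poor, although neither is a validated cutoff. She then estimates composition 100 times, each time drawing 50 random markers from the top 500 (25 from 250 for OPCs), and correlates the estimates between runs. Types with incoherent markers and unstable estimates are excluded. The remainder are scored with BRETIGEA and enter the model alongside sclerosis status and her other covariates.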